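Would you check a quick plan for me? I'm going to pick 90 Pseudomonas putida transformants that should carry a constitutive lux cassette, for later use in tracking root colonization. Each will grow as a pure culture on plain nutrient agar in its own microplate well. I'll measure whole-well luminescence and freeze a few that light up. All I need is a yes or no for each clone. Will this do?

Read each agar well as you propose, and compare its total with that of the untransformed parent grown the same way. A clone that is clearly brighter is a yes.

Summed light becomes misleading when you are looking for antibiotic producers beneath a reporter overlay. Surviving cells can glow around the margin and mask real inhibition. That kind of screen calls for adding a Staphylococcus aureus reporter in broth, where it yields appreciably fewer errors, comparing formats for new pairings, and retesting hits separately. Your wells contain pure cultures with nothing inhibiting them, so light from any part of the well is exactly the evidence you want.

Use an opaque plate, and include the parent, sterile agar and a known luminous strain. Incubate overnight at 30°C and make sure the wells have grown before reading. Recheck borderline clones away from bright neighbors, whose light can leak across.

Stay with nutrient agar, restreak a few unmistakable positives, and freeze them for the root work.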